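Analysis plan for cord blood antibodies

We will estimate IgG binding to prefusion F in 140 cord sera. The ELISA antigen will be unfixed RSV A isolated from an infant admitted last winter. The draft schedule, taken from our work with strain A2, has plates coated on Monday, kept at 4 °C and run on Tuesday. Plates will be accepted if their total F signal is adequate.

The antigen is a clinical isolate, whereas the schedule was written for a laboratory strain. Many isolates tolerate 4 °C worse than 20 °C, and a sensitive one could lose much of its prefusion signal by Tuesday while passing the total F check. Cord antibody levels would probably be underestimated. We will therefore start with a 90-minute coat at 20 °C and assay without delay. Every plate will carry AM22 for prefusion F and palivizumab for total F. Refrigeration will be permitted only once this isolate has retained its prefusion signal over an equally long cold hold.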